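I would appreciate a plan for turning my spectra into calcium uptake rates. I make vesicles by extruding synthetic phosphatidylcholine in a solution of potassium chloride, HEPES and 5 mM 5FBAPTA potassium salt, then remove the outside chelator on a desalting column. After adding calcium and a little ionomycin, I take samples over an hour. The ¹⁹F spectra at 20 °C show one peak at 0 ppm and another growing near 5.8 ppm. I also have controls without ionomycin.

You can integrate those two peaks in the ordinary way. That calculation falls short in red cells, where some calcium-bound chelator appears to attach to protein, probably hemoglobin, and becomes too broad to detect at 20 °C. Your vesicles contain only lipid, salts, buffer and chelator. With no protein to form that complex, you have no reason to warm or lyse them in search of it, or to apply a correction.

1. Take a starting sample before adding ionomycin, and collect treated and control samples at matching times. Give the controls the same amount of solvent.
2. Stop further entry by promptly exchanging each sample into calcium-free buffer of matching pH and osmolarity. This also removes leaked chelator, whose calcium complex would otherwise be counted as uptake. Measure without delay, since ionomycin remains in the membranes.
3. Record at 20 °C, leaving about five times the longer T1 between scans so that the areas reflect amounts.
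4. Phase the spectra and correct their baselines consistently. Integrate the free peak, F, and the calcium-bound peak, B.
5. Determine C, the trapped chelator per liter of suspension, by adding a known amount of the potassium salt and comparing the total area before and after. Allow for any dilution during buffer exchange.
6. Calculate f = B/(F + B). The chelated calcium concentration is then f × C.
7. Subtract the starting value, plot the result against time, and fit the early linear portion. Subtract the control slope to obtain the rate due to ionomycin. Divide by lipid concentration if you want to compare batches.

As a routine check, F + B per amount of lipid should remain steady as B grows. Leave out late points where the chelator is nearly saturated, because it then stops tracking further entry. The early slope is the net uptake rate you should report.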